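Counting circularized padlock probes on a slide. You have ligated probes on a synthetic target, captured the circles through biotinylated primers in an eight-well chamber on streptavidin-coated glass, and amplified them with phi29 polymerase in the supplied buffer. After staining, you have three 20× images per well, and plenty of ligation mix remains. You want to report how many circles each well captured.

These images will not give a reliable count. In ordinary buffer, products spread over this surface into faint, irregular shapes with several intensity peaks. Lowering the threshold recovers some dim products but risks counting others more than once.

Repeat the amplification with 15% PEG 4000, which gives about one bright, round spot per captured circle. Capture a fresh aliquot and wash twice. For each 50 µl, combine 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl polymerase and 27.75 µl of water. Incubate sealed and humidified for two hours at 37 °C, wash twice and stain. The spots stay compact once the PEG is gone. Compaction oligonucleotides are a poor replacement and yield far fewer spots.

Multiply mean spots per field by well area divided by field area to get the total. Because the optimum rests on one slide type, try 0, 10, 15 and 20% PEG on a new surface, and judge count, brightness and roundness.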